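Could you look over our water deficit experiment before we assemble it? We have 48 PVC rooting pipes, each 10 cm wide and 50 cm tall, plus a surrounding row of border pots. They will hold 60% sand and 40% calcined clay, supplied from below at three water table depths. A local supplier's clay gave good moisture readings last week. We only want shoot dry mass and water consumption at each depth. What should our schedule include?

Your schedule needs two additions, both meant to keep the controls healthy.

First, allow time to grow your crop to maturity in a mix made with that supplier's clay. Last week's readings establish only that it moves water. A clay that does so can still cause leaf necrosis and premature death.

Second, install polyethylene tubing inside all 48 pipes before filling, leaving the lower end open for capillary contact. It is easy to dismiss this as a root harvesting aid, but unlined pipes can leave soybean stunted and shallow-rooted even with ample water. Every drought comparison would then rest on a poor baseline. Line the border row as well, or it may cast too little shade.

Nobody has established why this happens, and it is known from just one soybean setup. To learn whether your crop can do without liners, compare its shoot mass and rooting depth in replicated pipes with and without them.

At harvest, examine the roots of a few controls. If growth is poor, investigate the liner and clay first, followed by dryness near the surface.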